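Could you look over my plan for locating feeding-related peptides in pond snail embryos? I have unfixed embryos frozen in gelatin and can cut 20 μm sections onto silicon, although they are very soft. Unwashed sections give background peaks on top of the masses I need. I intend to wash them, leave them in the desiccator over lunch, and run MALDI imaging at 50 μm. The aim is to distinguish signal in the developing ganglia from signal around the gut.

The change that matters most is to replace the desiccator with critical point drying. As liquid evaporates from soft tissue, its surface tension pulls on the pore walls and can split the very structures you want to distinguish. A nitrogen stream creates the same stress. Supercritical CO₂ leaves without forming a liquid surface, and your electron microscopy facility probably has the equipment.

1. Photograph each mounted section before washing.
2. Dip it in ice-cold 150 mM ammonium acetate for 10 s, followed at once by pure isopropanol for 30 s.
3. Submerge it immediately in the dryer in about 10 ml of isopropanol, or enough to cover it. Do the washes beside the instrument, because a section that dries in transit loses the benefit.
4. Admit bone-dry liquid CO₂ slowly for 90 s, then at normal flow for 30 s.
5. Purge with liquid CO₂ for 4 min, or longer if your chamber still holds solvent.
6. Keep the chamber above 1200 psi and 31 °C for 4 min.
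7. Bleed slowly to 550 psi, maintaining warmth to prevent condensation, and then vent.
8. Sublime on about 0.2 mg/cm² of α-cyano-4-hydroxycinnamic acid.
9. Draw peptides into the matrix in a humidity chamber with 1 ml of 5% acetic acid for 225 s at 85 °C.

Take a second photograph before adding matrix and look for new cracks or missing pieces, since some loss can still occur. In the images, confirm that the background has gone and that known neuropeptides coincide with the ganglia in a nuclear-stained neighbor.

The evidence for this approach is qualitative and limited to planarians. Start by drying adjacent sections both ways and scoring cracking, peptide intensity and signal outside the embryo. If your embryos come through the desiccator intact, you can keep using it.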